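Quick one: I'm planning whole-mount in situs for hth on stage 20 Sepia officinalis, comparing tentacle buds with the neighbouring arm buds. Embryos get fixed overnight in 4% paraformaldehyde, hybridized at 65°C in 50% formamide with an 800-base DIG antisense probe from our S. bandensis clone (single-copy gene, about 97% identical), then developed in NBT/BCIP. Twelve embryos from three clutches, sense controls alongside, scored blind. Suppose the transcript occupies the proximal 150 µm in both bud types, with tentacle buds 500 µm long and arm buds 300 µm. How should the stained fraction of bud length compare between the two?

The stained fraction should be about 30% in tentacle buds (150/500) and 50% in arm buds (150/300), so the tentacle value will be 0.6 times the arm value. That difference comes entirely from bud length, since the hth domain extends equally far in both.

The probe comes from another species, but 97% identity means only about 24 mismatches across 800 bases. That lowers the melting temperature by a few degrees at most, which a long RNA duplex should tolerate at 65°C in 50% formamide. Both bud types also carry the same single-copy transcript, so any slight loss of signal would be shared. Fixation shrinkage should largely cancel in a fraction, and neighbouring buds on one embryo get the same development time.

Measure the boundary from the same basal landmark in each bud, and report its position in micrometres alongside the fraction. You should see matching proximal domains, with about 350 µm of unstained distal tissue in the tentacles and 150 µm in the arms.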